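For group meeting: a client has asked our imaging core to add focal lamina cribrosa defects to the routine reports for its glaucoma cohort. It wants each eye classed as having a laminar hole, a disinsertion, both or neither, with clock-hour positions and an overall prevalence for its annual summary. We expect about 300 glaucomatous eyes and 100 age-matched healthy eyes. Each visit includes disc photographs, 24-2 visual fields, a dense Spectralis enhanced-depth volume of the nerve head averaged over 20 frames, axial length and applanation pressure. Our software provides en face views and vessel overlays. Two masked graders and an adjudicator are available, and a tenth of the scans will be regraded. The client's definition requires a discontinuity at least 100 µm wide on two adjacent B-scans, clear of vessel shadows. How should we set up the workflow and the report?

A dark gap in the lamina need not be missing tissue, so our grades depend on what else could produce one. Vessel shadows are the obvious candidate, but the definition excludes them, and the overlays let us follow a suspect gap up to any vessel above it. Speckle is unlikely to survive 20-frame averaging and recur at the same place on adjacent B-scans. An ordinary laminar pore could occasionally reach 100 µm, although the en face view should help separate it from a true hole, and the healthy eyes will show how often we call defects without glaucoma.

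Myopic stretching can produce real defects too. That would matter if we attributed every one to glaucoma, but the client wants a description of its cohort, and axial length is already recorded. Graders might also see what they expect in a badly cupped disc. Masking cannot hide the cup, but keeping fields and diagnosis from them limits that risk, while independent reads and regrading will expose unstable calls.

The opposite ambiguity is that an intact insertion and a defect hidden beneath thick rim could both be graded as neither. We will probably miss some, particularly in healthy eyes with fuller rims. Unreadable regions should therefore be marked ungradable. As for the positive calls, all our confirmations reuse one scan, so what if the instrument itself draws a gap in the same place every time? En face views and adjudication would simply endorse it. Here we need something that limited experimental evidence suggests and that deduction would not supply. Beside the sclera, birefringent collagen can shift the light into a polarization that conventional OCT does not detect, making attached lamina look disinserted without any vessel shadow. Central holes are not known to be mimicked. Most marginal gaps are probably genuine, but the false fraction is poorly established.

The two graders should read independently, with adjudication and regrading as planned, and record class and clock hours. Each marginal gap goes into a separate category worded "suggestive of disinsertion on Spectralis; birefringence artifact not excluded". If the client needs certainty, a polarization-independent rescan will show whether the matching gap fills in. We will present prevalence for holes alone and with suspected disinsertions added.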